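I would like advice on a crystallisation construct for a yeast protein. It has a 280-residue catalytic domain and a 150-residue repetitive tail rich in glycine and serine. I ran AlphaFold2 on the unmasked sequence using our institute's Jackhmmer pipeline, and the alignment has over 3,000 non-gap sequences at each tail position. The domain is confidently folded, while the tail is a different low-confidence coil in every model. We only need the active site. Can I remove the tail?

Yes, go ahead with the truncation. I would hesitate if the coil came from repeats that had almost nothing aligned to them, as can happen with ColabFold's default MMseqs2 search. In that situation, Jackhmmer can recover many more sequences and sometimes reveal a candidate fold. You already used Jackhmmer, and your tail is covered thousands deep, so missing alignment information does not explain your result. There is no reason to repeat the search.

Choose the boundary in the ordinary way. Find where pLDDT falls after the domain's last helix or strand, and use the predicted aligned error plot to make sure you keep everything that packs against the domain. Make two or three constructs ending a few residues apart just beyond that point. Check their solubility, size-exclusion profiles and catalytic activity, then take the best behaved into crystal screens.

In your write-up, describe the tail as predicted to be disordered, and give the search method and depth. Some repeats really are flexible, and that is the reasonable working interpretation here.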